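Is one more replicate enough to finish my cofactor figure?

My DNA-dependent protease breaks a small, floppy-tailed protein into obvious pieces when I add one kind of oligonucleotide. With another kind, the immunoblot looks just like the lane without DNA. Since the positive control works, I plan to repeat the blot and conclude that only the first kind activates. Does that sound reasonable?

Best answer: Another blot will not settle it. Your control validates deep cleavage, but the second oligonucleotide might trigger a terminal snip of around 2 kDa, leaving a band that looks untouched.

Place a single fluorophore on the last residue of the tail your enzyme favors, trying each end separately if necessary. After removing loose dye, run a time course on a peptide-retaining gel, keeping the front, and image it unstained. If a tiny fluorescent product accumulates beyond your DNA-free and enzyme-free controls as the main band weakens, that oligonucleotide activates too.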